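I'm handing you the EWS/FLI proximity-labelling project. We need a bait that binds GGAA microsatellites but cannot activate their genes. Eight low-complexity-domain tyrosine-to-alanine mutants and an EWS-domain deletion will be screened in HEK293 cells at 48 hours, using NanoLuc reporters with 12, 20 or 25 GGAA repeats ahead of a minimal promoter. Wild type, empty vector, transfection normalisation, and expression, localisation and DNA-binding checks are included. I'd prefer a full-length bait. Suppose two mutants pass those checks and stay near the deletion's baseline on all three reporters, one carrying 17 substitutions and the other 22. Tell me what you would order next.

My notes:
Two quiet, full-length mutants would make it tempting to take the one with 17 substitutions, as the smaller disturbance, and order the labelling experiment. Before I do, I need to work out how a protein could pass this screen and still switch on its genes.

Poor expression, exclusion from the nucleus or a broken ETS domain would each fake inactivity, but the checks address those. An unlucky repeat length also seems unlikely, since 12, 20 and 25 cover a useful responsive range. Forty-eight hours is ample for NanoLuc, and wild type shows whether the assay has room to detect a loss. I believe the reporter result as far as it goes.

What bothers me is the setting. A transfected plasmid in HEK293 cells tests activation right beside a minimal promoter. Native microsatellites work as chromatinised enhancers, often at a distance, where the EWS domain self-associates and recruits BAF and other partners. Both mutants keep a substantial share of that domain's roughly three dozen tyrosines. Those could sustain enough weak contacts to activate a native enhancer in Ewing cells while doing little on the plasmid. Matching the deletion on three versions of the same assay cannot exclude that. The 22-substitution mutant is not automatically safer either, because losing more contacts may cost it stable occupancy in chromatin. Either failure would undermine the comparison of labelled neighbours, and mass spectrometry would not readily reveal why.

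So I would order both mutants as knockdown-resistant lentiviral constructs, already carrying the labelling enzyme, alongside matching wild type, deletion and empty vector. They go into A673 cells at near-native levels with endogenous EWS/FLI depleted. I will measure microsatellite-driven transcripts such as NR0B1 and NKX2-2, and bait occupancy at their repeats by ChIP-qPCR. Residual activation is only a risk, but I think it likely enough to justify these few weeks. Proteomics waits for a mutant that occupies those sites without restoring expression, and I will favour the 17 only if both qualify.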